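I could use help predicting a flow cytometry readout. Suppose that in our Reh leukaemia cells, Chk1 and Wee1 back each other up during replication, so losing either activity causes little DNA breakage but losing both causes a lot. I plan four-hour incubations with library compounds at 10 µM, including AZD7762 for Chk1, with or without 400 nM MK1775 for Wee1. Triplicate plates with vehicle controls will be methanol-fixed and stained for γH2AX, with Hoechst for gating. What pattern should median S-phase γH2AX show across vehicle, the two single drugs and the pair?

Chk1 and Wee1 both restrain CDK activity during replication. Wee1 adds an inhibitory phosphate to CDKs, while Chk1 holds back the Cdc25 phosphatases that remove it. If either restraint is sufficient in your Reh cells, extensive excess origin firing and fork breakage will occur only when both are lost. γH2AX reports the resulting damage signalling, and four hours is enough for it to build up in cells that are already replicating.

AZD7762 also inhibits Chk2, and will certainly do so at 10 µM. To change the prediction, though, Chk2 would have to provide important protection to otherwise undamaged forks, or be needed to generate γH2AX. It mainly acts downstream of ATM once breaks have formed, and H2AX is phosphorylated directly by ATM, ATR and DNA-PK. Losing Chk2 as well should therefore leave the pattern intact.

Expect vehicle to give the lowest median S-phase γH2AX, with AZD7762 alone and MK1775 alone each at or modestly above that level. The pair should give a large increase, well beyond the sum of the two single-drug increases after subtracting vehicle. Because much of the S-phase population should respond, the median itself should move. On a plot of γH2AX against Hoechst, look for a prominent band of bright cells between 2N and 4N DNA content in the combination wells. The exact fold change will depend on your staining, but the pattern should repeat across all three plates.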